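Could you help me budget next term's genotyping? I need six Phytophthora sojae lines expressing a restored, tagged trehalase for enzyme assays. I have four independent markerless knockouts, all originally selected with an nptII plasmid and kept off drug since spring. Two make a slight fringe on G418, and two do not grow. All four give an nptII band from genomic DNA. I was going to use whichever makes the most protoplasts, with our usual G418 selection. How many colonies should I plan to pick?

Settle the recipient first, because false positives would wreck any estimate. Drop the two fringed lines, whose remaining resistance can fill plates with untransformed colonies. The genomic band is no obstacle, as new nptII works alongside a completely silent copy.

Retest the other two at 50 μg/ml G418 against wild type and a resistant line. Require no growth and no nptII product by RT-PCR, with working actin and resistant-line controls. This approach has had little validation, so also require that protoplasts without plasmid recover well on plain medium and never on G418. If background persists, use oxathiapiprolin selection.

Next, transform a pilot batch with fresh nptII and a donor carrying synonymous guide-site changes. Provided the no-plasmid plates stay clear, purify through single zoospores, genotype, and measure trehalase transcript against wild type at its normal stage.

Then budget 6 ÷ (fraction correctly edited × fraction of those expressing) colonies. If a third were correct and half of those expressed, you would need 36. At a silencing-prone locus where only a tenth expressed, you would need 180.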